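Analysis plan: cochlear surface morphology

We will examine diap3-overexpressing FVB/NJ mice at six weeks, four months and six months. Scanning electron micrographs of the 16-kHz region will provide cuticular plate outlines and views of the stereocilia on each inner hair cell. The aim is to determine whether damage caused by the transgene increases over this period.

Each transgenic group will be compared with wild types of its own age, using at least three cochleas per age and genotype, matched for colony, processing, position and viewing angle. A single young baseline could exaggerate progression. Wild-type plates in one FVB/NJ colony enlarge and acquire a knob by four months, at which point two-dimensional area scoring confuses them with transgenic swelling.

Flagged plates and fused bundles will be separate outcomes, each expressed as a proportion of cells examined.

A blinded reader will first score wild types of all three ages:

- If flags are uncommon throughout, surface scoring will be retained.
- If flags are common at six weeks, criteria and preparation will be reviewed and scoring repeated.
- If flags are common only later, plate interiors of both genotypes at those ages will be compared by transmission electron microscopy of radial 16-kHz sections.

Wild-type interiors remain homogeneous at six months, whereas young mutant plates are displaced or discontinuous. Separation of older, same-age groups is not established. At any age with frequently flagged controls, enlargement alone will not count as transgene damage.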